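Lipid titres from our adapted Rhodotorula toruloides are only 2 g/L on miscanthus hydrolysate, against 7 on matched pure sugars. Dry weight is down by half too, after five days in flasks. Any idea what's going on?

With biomass halved, my first suspect is inhibition by acetate, furans or phenolics. Lipid per gram of cells has also fallen by about 40%, so they may be reaching the storage phase late, or extra nitrogen in the hydrolysate may be preventing it.

Measure residual sugars, ammonium, amino nitrogen and pH on day five. If sugar remains, buffer near pH 6, triple the inoculum and run to day eight, alongside a flask of hydrolysate treated with 2% activated charcoal. If nitrogen remains too, or sugar is gone but cells are lean, cut added nitrogen towards an overall C/N of 80 to 100.

Should neither help, test magnesium and trace elements, then dilute the hydrolysate and feed it in stages. Fill baffled flasks to a fifth at most, since lipid production needs good aeration.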